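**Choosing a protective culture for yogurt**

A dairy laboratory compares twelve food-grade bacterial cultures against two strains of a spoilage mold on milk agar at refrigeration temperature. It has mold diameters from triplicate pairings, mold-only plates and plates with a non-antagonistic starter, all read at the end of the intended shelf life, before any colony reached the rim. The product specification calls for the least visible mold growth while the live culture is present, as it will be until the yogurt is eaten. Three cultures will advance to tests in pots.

Rank these cultures by ordinary percent inhibition.

Colony size can mislead when an investigator needs to know what a fungus will do after an antagonist is gone. A stalled colony may resume growth, and a wide one may have died after expanding. In that setting, the remaining mycelium must be moved to fresh medium and scored for regrowth. Here, however, the culture stays in the food to the end, and the specification concerns growth in its presence. A mold held in check meets that requirement as well as a dead one, so the diameters already measure the property wanted.

1. Check that the three plates of each pairing agree, and examine any outlier for contamination or uneven inoculation.

2. For each mold strain, average the diameters on the mold-only plates to obtain C.

3. For each paired plate with mold diameter T, calculate inhibition as 100 × (C − T)/C. Report the mean and spread for each pairing.

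4. Do the same for the non-antagonistic starter. Any neighbor can take up nutrients and space, so a useful culture should clearly exceed this value.

5. List the two mold strains in separate columns, so that good performance against one cannot hide failure against the other.

6. Choose the three cultures that inhibit both strains most strongly. Treat differences no larger than the scatter between plates as ties, and settle those on practical grounds such as flavor.

7. Confirm the identity of the chosen cultures and move them into the pot tests, keeping the same storage temperature and duration.

The pot tests remain necessary because agar differs from yogurt in acidity, texture and oxygen supply. The shortlist itself can be drawn up from the measurements in hand, with no transfer of mold to fresh plates.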